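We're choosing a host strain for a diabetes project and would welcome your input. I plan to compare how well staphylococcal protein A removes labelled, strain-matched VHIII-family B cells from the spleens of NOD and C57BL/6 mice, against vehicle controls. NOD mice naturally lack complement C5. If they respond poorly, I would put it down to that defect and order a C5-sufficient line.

Blaming C5 straight away could pin an antibody effect on complement. Protein A needs host IgG, and in C1q-deficient mice, adding human IgG lifts weak depletion to normal. That may or may not carry over to NOD mice.

Assay both strains' sera for IgG concentration, subclasses and protein A binding. With matching profiles, test C5 replacement. With unequal ones, start by trying the same human polyclonal IgG in both strains, alongside vehicle and no-IgG groups. If NOD mice catch up, record that C5 isn't needed given this supplement, and hold the order.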